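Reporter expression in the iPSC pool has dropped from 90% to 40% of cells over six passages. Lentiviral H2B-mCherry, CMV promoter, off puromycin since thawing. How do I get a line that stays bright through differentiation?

Remake it as a CAG-driven H2B-mCherry knock-in at AAVS1. Lentiviral CMV silences readily in iPSCs, often further during differentiation. Negative cells may also be outgrowing the rest, but puromycin will only enrich the pool temporarily.

1. Start with early-passage parental cells, since your pool already carries puromycin resistance.
2. Nucleofect about a million cells with Cas9 RNP and 2 to 5 µg of a donor with splice-acceptor puromycin selection. Plate with 10 µM Y-27632 for the first day.
3. After 48 to 72 hours, select at around 0.25 to 0.5 µg/mL puromycin, guided by a kill curve.
4. Pick 12 to 24 uniformly red clones. Check both junctions and exclude backbone integration, then confirm karyotype and pluripotency in the best three.
5. Bank early, then test by flow after ten passages without selection and after your full differentiation, since even AAVS1 can silence in some lineages.

If editing is impractical, use a lentivirus with a UCOE upstream of EF1α or CAG and screen several clones. Tagging an endogenous H2B gene is the fallback if AAVS1 silences in your lineage.

For an experiment that cannot wait, thaw the earliest vial, reselect or sort, and differentiate promptly, expecting some loss. A far-red live DNA dye can cover short movies.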